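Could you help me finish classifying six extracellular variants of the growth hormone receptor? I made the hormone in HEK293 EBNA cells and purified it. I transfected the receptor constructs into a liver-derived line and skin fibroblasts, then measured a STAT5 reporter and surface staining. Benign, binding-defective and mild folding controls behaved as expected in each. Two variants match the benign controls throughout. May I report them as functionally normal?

The usual approach accepts wild-type-like readings as normal, which can mislead when the receptor is expressed in a production line that masks its defect, perhaps by helping it fold. Your EBNA cells only supplied the hormone, however. The receptors were made and tested in a disease-relevant host and an unrelated non-production host, so go ahead. Correct for transfection efficiency, calculate (variant − empty vector)/(wild type − empty vector) within each, and apply your control-based thresholds. As both variants pass in both hosts, report them as functionally normal in these assays.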